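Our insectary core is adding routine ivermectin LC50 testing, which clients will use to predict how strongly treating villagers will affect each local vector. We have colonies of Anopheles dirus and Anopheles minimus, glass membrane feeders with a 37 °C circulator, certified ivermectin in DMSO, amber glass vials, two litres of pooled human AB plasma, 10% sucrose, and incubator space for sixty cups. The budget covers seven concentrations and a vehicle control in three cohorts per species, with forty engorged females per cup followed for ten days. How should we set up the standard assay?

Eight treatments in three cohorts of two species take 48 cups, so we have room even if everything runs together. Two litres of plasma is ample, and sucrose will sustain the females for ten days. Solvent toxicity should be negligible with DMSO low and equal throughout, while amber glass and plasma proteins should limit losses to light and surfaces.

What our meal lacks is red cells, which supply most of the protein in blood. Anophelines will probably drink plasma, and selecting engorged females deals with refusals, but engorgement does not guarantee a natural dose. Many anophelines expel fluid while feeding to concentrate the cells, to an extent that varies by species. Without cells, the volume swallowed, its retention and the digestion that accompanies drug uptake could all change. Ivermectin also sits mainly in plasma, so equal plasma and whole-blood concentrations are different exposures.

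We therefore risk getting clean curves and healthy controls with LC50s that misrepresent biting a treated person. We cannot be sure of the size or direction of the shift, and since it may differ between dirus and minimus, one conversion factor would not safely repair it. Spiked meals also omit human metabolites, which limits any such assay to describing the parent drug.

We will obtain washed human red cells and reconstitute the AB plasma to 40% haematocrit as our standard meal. That mixture is still a substitute, so it deserves the same question we asked of plasma: does a given concentration kill as it would in whole blood? Restoring the cells should bring us closer, but washing and storage could alter the meal, and drug-free controls cannot show a change in potency. We will use fresh cells and, before accepting client work, feed reconstituted and fresh whole blood side by side at matched, partly lethal concentrations. Each species needs its own comparison, and if either shows a material difference, fresh whole blood becomes our standard.

Routine runs will use seven concentrations spaced about twofold around each species' expected LC50, with equal DMSO throughout and doses calculated on the complete meal volume. Age-matched females will feed at 37 °C, and we will follow forty engorged per cup on sucrose. We will fit day-ten mortality allowing for control deaths and cohort, and report each parent-drug LC50 with its confidence interval and the meal used.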